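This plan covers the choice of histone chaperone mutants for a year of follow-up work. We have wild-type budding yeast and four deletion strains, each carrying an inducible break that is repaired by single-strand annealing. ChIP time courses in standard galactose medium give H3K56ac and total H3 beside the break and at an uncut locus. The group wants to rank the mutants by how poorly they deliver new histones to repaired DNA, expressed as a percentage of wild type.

The ranking must wait for a usable wild-type reference. Sirtuins seem to strip K56 acetylation from incoming histones so promptly that wild type shows almost no gain per H3, despite checkpoint signaling. A delivery mutant could look identical, and percentages of that gain would mostly reflect noise.

We will repeat each time course with and without 25 mM nicotinamide, keeping this sirtuin inhibitor present from break induction to the last harvest. Cutting and repair will be measured in every culture, and harvests will cluster around each strain's own repair time. The signal fades even under inhibition, so one shared endpoint could make a slow strain look defective.

We will compute R = (H3K56ac IP/input)/(H3 IP/input), divide by its uncut value, and plot break and control separately to reveal global drug effects. Rad53 blots will check for altered checkpoint activation.

Mutants will be compared only if treated wild type shows a reproducible local pulse, since this behavior rests on narrow evidence. Any claim of defective assembly will also require impaired recovery of total H3.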